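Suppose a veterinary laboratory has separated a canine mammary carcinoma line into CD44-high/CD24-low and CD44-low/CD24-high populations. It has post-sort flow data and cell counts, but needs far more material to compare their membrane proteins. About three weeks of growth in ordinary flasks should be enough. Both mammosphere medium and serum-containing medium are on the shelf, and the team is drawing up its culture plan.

Begin with what ends up in a harvest: the surviving founders and their descendants, whatever those have become. Two quantities follow for each fraction.

Expansion = live cells harvested / live cells seeded.

Retention = live cells still in the original gate / all live cells analysed.

Both matter. With transformed human mammary cells on plastic, mammosphere medium fails on retention for the stem-like fraction, which produces epithelial CD24-high cells within two weeks. It fails on expansion for the non-stem fraction, which dies. Supplemented serum medium can maintain both for a month or so.

Even human findings are mixed, and dog cells may differ, so measure these quantities first.

1. Purify both populations beyond 99.5%.
2. Grow each attached for 14 days in each candidate. Include DMEM:F12 (1:1) with 10% foetal calf serum, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and 10 ng/mL EGF.
3. Calculate both ratios, gating against parental cells, and inspect morphology.
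4. Choose a medium in which both populations expand with retention near their starting purity, then restain weekly and at harvest.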